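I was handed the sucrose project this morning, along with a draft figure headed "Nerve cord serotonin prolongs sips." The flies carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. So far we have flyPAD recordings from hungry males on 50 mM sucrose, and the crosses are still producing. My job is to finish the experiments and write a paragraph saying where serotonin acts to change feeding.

Before I keep that heading, I need to know which cells the light activates. This flip-out removes most brain expression, but it can leave a few neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells sit where known sugar-responsive neurons sit. In a sucrose assay, I cannot dismiss them for being few.

Imaging therefore comes first. I will dissect several males of the exact behavioral genotype, stain for mVenus and serotonin, and count labeled cells in both clusters as well as the cord. Until I see otherwise, I will treat them as included.

Next I will run the full Trh driver and the brain-restricted tsh-Gal80 version beside the flip-out. The two restricted lines may share brain cells, so I cannot treat them as two halves of the full pattern.

Each genotype needs fed flies and flies starved for about 24 hours. Cord serotonin slows walking, so I will trigger two seconds of light on food contact. I will also titrate the intensity and include unlit siblings and illuminated genetic controls.

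Sip duration and inter-sip intervals get separate analyses. For roughly normal data I will use Cohen's d, the difference in means divided by the pooled standard deviation. Otherwise I will use Cliff's delta, P(test > control) − P(test < control). Then I will compare directions across genotypes and hunger states. Even opposite signs for the brain line and the flip-out would not locate the effect, since a handful of brain neurons can act against the larger population.

If staining confirms the brain cells and the behavior holds, I will write, "Activating Trh/tsh neurons, comprising nerve cord cells and a few SEL and PLP cells, lengthened sips in starved males."

An SEL role is only a hypothesis, which a selective SEL driver could test. The original heading can return if longer sips survive the verified removal of brain expression.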